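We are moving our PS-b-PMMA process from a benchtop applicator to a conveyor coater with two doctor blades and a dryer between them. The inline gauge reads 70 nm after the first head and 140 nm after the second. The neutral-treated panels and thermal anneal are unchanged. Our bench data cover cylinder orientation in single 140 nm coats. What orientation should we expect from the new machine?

The natural first move is to look up your 140 nm bench result, but it may not transfer. Your gauge indicates that the lower coat survives. Each layer can apparently form domains before the two merge, setting an orientation that outlasts prolonged baking.

Run a panel with only the first head, anneal it, and base your forecast on that. If its cylinders are upright, provisionally expect two upright layers that fuse. A buried boundary can change that preference, so verify it by sectioning a two-head panel beside a bench film.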